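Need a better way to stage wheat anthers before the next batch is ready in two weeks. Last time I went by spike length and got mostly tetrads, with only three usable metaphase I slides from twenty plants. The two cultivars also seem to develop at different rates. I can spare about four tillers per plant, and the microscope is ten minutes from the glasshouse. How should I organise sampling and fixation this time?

Stage each floret by squashing one anther, then fix its two nearly synchronous sisters.

1. Calibrate each cultivar on its first tillers, recording anther length against stage. Start earlier than last time, as the flag leaf emerges, and check daily.
2. Cut a few tillers each morning and carry them in water, with the spikes still sheathed.
3. Squash an anther from a central spikelet's first floret in acetocarmine. If you see tetrads, try younger florets towards the tip or base. If it's in early prophase, try a similar tiller tomorrow.
4. At metaphase I, immediately fix the sisters in fresh, cold 3:1 ethanol to acetic acid, one floret per tube. After 24 hours, refrigerate in 70% ethanol.

If too many are ready together, fix anthers around your calibrated length and screen later.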